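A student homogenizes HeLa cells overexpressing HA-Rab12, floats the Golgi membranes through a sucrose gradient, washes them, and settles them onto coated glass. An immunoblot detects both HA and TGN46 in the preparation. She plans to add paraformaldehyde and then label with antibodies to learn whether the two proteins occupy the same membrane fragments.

**1. When does immediate fixation mislead?**

In whole cells, it locks in surplus cytosolic Rab12, concealing the Golgi pool whichever terminus is tagged. Brief cold digitonin treatment and washing before fixation uncover that pool. Success varies between laboratories, so verify extraction by watching soluble GFP leave.

**2. Could that concealment happen in her sample?**

No. Flotation and washing have already separated these membranes from the cytosol.

**3. How should she proceed?**

She should fix and label as planned, then score fragments for both signals. Digitonin extraction would add nothing.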